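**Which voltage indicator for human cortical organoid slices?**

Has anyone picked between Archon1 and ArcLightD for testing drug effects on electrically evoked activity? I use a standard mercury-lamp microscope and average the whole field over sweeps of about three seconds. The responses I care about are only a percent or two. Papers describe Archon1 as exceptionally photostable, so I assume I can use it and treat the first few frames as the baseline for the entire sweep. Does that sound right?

**Best answer:** Measure the baseline first. Stability in single cells under lasers does not carry over to lamp-lit tissue averages. Archon1 recordings may be dimmer than ArcLightD's and fade about twice as much, losing several percent per sweep and swamping your response. The evidence is slim, so test both in your organoids. Record unstimulated sweeps with identical lighting and timing, and compare their unfiltered losses. Then use (stimulated − unstimulated) / resting fluorescence. Check that this flattens another unstimulated sweep, and distrust slow drug effects no bigger than what remains.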